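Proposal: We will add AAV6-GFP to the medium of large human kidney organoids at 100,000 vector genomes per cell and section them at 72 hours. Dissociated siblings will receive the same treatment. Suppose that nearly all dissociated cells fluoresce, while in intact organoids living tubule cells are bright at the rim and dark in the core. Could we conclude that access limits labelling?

Review: Blaming tissue depth for faint labelling is often premature, because a carrier poorly suited to the cells fails even where it reaches them. In kidney organoids, the weak signal from AAV2 or AAV9 invites just this mistake, and the first response should be to try AAV6.

That alternative explanation, however, requires cells that respond poorly to the vector when exposed. The applicants already use AAV6, and in the outcome described it labels nearly all freed cells at the same dose and time. Position in the tissue is what separates bright tubules from dark ones. I would accept limited access as the working conclusion, and the experiment can proceed with AAV6 as written.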